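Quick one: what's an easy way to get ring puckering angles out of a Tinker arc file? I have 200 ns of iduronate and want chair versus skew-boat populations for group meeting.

I'd read the arc file with MDAnalysis and calculate Cremer-Pople angles with a few lines of NumPy.

1. Load it with `u = MDAnalysis.Universe("ido.xyz", "ido.arc", topology_format="TXYZ")`. One frame every 10 to 20 ps is plenty.
2. Pick the ring atoms in the order O5, C1, C2, C3, C4, C5 using `u.atoms[indices]`, subtracting one from the Tinker numbers. An ordinary selection string sorts the atoms, which can scramble your assignments.
3. For each frame, subtract the ring centroid to get coordinates `r`. With `a = 2*np.pi*np.arange(6)/6`, calculate `n = np.cross(np.sin(a) @ r, np.cos(a) @ r)` and the displacements `z = r @ n / np.linalg.norm(n)`.
4. Calculate `x = z @ np.cos(2*a) / np.sqrt(3)`, `y = -z @ np.sin(2*a) / np.sqrt(3)` and `q3 = z @ np.cos(3*a) / np.sqrt(6)`.
5. Theta is `np.arctan2(np.hypot(x, y), q3)` and phi is `np.arctan2(y, x)`. Convert both to degrees and take phi modulo 360.
6. Count theta below 45° as 4C1, above 135° as 1C4, and the band between as boats, skew-boats and intermediates. The 2SO skew-boat sits near theta 90° and phi 150°, so start with a phi window of 120° to 180° and adjust it to the cluster you see.

Check one frame from each chair by eye to confirm the labels. If you already use PLUMED, you can instead write a DCD from MDAnalysis and run its driver with the PUCKERING action, following the manual's atom order.

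For the meeting, show a theta versus phi density plot alongside theta against time. Chair flips can be slow enough that 200 ns contains only a handful, so count the transitions. With dozens, quote populations with errors from five 40 ns blocks. With only a few, call the numbers provisional and follow up with runs from each pucker or with metadynamics.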